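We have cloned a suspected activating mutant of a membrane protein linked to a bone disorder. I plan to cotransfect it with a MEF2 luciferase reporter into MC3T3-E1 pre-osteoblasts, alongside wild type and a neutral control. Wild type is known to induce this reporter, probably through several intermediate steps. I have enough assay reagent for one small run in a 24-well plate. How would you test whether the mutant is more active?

Most people would wait 24 to 48 hours for such an indirect signal. By then, overexpression can push both variants to a plateau and erase a roughly threefold gap.

Spend your run on an early harvest. Transfect 100 ng each of effector and reporter per well, and lyse about 9 hours after adding the mix. Divide each signal by the neutral control's, divide mutant induction by wild-type induction, and blot parallel wells for equal protein. This timing is not a proven optimum, so check that both variants clearly exceed the control.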